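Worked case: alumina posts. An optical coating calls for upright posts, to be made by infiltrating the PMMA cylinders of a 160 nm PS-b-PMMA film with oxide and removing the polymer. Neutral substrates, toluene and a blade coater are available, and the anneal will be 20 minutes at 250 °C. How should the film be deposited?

The specification fixes a total thickness but leaves open how many steps are used to reach it. This matters in any material that orders locally sooner than it mixes over distance, since each deposit may choose an arrangement while still effectively alone.

Here the deposits are blade coats, and the arrangement is the cylinder direction. Which route helps has to be learned by experiment: PMMA cylinders orient randomly in one 160 nm coat, but stand vertically through two 80 nm coats. The obvious single pass would give tangled oxide, and a suitable polymer might be abandoned.

The film should therefore be layered deliberately. Two coats order differently from one, probably because each first forms its own vertical cylinders, which then register and fuse.

Begin with 1–3 wt% polymer in toluene, a blade speed of 15–35 mm/s and a gap near 50 µm. Confirm on a spare piece that an 80 nm coat anneals to vertical cylinders. On fresh substrates, apply two coats, measuring after each and adjusting until the thicknesses roughly add. Anneal the pair together, infiltrate, remove the polymer, and inspect a cleaved edge for posts that run the full height.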